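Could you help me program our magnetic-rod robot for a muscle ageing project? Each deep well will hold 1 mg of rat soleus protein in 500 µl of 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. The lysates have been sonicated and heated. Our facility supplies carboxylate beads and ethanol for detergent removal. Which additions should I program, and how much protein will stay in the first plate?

Your protein is already denatured, which matters more than its negative SDS coat or its native solubility. Ethanol should aggregate it onto the beads at pH 6.0, even with N-ethylmaleimide present, so program this SP3 cleanup without a neutralization step.

Combine each sample with 5 mg of drained beads, add 500 µl of ethanol, mix, and wash five times in 80% ethanol. Expect about a tenth or less to stay behind. Verify your robot first by running leftover liquid from a few wells on a gel beside diluted input.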